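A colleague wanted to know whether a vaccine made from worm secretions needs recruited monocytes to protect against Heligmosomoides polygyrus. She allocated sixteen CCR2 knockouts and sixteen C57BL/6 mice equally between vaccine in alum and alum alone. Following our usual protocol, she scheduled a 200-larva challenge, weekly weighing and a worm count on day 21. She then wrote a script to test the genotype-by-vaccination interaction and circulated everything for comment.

Her analysis depends on the alum-only knockouts, which may never reach day 21. They can die with intestinal bleeding on days 7–9, when larvae break back into the lumen, although vaccinated knockouts survive and clear the worms. With three groups left, she cannot estimate the interaction.

Her primary result should be the difference in burden between vaccinated knockouts and vaccinated wild types, with a confidence interval. Alum-only wild types will verify the challenge. Near-zero counts in both vaccinated groups would show that clearance does not need CCR2, though other macrophages might still matter.

Evidence on the death rate is thin, so she should first challenge a few unvaccinated knockouts from her colony. She needs agreed humane endpoints, close checks of weight, pallor, posture and faecal blood on days 6–10, and a necropsy of any casualty. If deaths occur, she should sample matched groups on days 5–6, which reveals establishment and cell recruitment but comes too early for expulsion. Survival belongs beside the final counts, with any lost group labelled unavailable, never zero.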